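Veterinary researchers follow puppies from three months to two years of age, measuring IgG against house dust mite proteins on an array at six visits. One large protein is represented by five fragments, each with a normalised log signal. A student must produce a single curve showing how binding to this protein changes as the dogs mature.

The usual choice is the brightest fragment, but if that fragment is high from the outset, possibly saturated, it can conceal changes in the other four.

**1. The same fragment is brightest at every visit. Does that validate the maximum?**

No. A fragment stuck at a high plateau gives exactly that result, whatever happens below it.

**2. How can the student tell whether change is hidden?**

She should calculate Pearson correlations across visits for all ten fragment pairs in each dog, then average over pairs and dogs. Strong binding with correlation no better than that of unreactive proteins is a warning. Plots then distinguish a flat leader above rising fragments from a lone responder, and raw intensities help reveal saturation. She must check, because the pattern is not established for mite proteins.

**3. Suppose the leader stays highest and flat while the others each gain one log unit. What should she report?**

She should average all five log signals, retaining the leader as a potentially real response. That curve rises by 4/5 of a unit, whereas the maximum shows nothing.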